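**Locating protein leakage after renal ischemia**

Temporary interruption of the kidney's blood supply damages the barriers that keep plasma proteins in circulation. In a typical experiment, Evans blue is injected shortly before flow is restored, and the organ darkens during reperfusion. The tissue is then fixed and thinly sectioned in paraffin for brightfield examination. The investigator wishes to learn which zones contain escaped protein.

Escaped protein should be located by immunostaining for albumin. Score the fraction of tubules in each zone showing luminal or diffuse cytoplasmic signal, leaving out vascular contents and fine reabsorption droplets.

Scoring the dye itself can badly underestimate leakage, since an intensely blue organ may show no tubular blue once sectioned. The color that persists marks intravascular blood delivered after injection. Evans blue therefore serves to demonstrate gross leak and trace reperfusion.

Support for this discrepancy is narrow and qualitative. Comparing neighboring unstained and immunostained sections tests it directly.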